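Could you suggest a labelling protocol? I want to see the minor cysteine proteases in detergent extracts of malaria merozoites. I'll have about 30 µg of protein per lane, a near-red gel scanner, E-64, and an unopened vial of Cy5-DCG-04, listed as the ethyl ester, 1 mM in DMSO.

Start by asking what your reagent was designed for. Compounds disguised to pass through membranes rely on the cell to undo the disguise, and broken cells may not oblige. Your probe's ester serves that purpose. Used as supplied, it can light up many irrelevant proteins and bury the minor proteases, probably because it needs a free carboxylate for good positioning in their active sites.

Make the free acid, which can give cleaner lanes. Combine 1 µl stock, 8 µl water and 1 µl of 100 mM NaOH, and wait one hour. Use it promptly at 1 µM in extract containing 50 mM acetate, pH 5.5, and 2 mM DTT. Label for an hour in the dark, then heat in reducing sample buffer. On your first gel, include untreated probe, and pair each form with a sample pretreated with 10 µM E-64. Count only the competed bands.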